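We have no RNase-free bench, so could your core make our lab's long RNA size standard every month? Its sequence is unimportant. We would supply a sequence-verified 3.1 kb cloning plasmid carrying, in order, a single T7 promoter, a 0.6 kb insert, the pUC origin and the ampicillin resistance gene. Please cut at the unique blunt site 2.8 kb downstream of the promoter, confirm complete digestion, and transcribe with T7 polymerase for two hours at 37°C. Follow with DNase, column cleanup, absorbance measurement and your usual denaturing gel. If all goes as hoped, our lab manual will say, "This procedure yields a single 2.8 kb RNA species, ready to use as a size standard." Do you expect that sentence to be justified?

Your protocol covers the usual problems with run-off transcription. Complete digestion prevents long products from circular template, a blunt end avoids the spurious initiation associated with 3′ overhangs, and a single promoter gives one start site. A length of 2.8 kb is also well within the reach of T7 polymerase.

Getting one product also requires the polymerase to stay on until the end. Ordinarily the plasmid is cut just after the insert, so the backbone is never transcribed. Here, about 2.2 kb of the RNA would come from the backbone, including the pUC origin, so the sequence matters to the enzyme even though it doesn't matter to you.

That origin encodes RNA I, a small regulator of replication that ends in an intrinsic terminator, a hairpin followed by a run of uridines. T7 polymerase can stop at structures of this kind, although usually only some molecules do. Direction matters, and in the usual pUC layout, travelling from the insert through the origin towards the resistance gene reads this terminator in its active orientation. I haven't seen your map, but I would expect the 2.8 kb product plus a shorter RNA, very roughly 1.2 to 1.6 kb depending on spacing. I can't predict the proportion.

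The later steps would not remove it. DNase destroys only the template, the column retains both RNAs, and absorbance counts them together. Our gel would reveal an extra band, but you would still have an ambiguous size standard. We could gel-purify the full-length RNA, though that would cost labour and yield every month. Since any sequence will do, changing the template once is simpler.

I therefore don't expect the sentence to be justified with this plasmid. Please send a construct with a blunt site 2.8 kb from the promoter and only insert in between, choosing a sequence free of hairpins followed by T runs and of the T7 pause motif ATCTGTT. We would run your procedure unchanged, and the sentence can go into your manual once the first denaturing gel shows a single band of the right size.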